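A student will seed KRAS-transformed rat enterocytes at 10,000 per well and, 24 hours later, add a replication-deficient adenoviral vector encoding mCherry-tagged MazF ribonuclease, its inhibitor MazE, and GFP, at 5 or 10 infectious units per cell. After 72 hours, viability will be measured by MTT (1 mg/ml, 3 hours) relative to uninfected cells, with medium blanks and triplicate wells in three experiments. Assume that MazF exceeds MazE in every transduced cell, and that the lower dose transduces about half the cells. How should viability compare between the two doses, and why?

With MazF in excess of MazE, each transduced cell should suffer mRNA cleavage, stop making protein, and arrest or die. The vector cannot spread, so the dose mainly determines how many cells escape. If infection is approximately random and 5 units per cell leaves half untransduced, 10 units leaves half of that half, or one quarter. Uneven susceptibility would leave somewhat more.

The vector or its fluorescent proteins could reduce viability independently of MazF. To account for the result, they would have to kill or arrest a large share of the cells. At 5 to 10 infectious units per cell, a replication-deficient adenovirus and these reporters are usually well tolerated, so their contribution should be small beside that of an active ribonuclease. A matched vector lacking active MazF would confirm the attribution, but is unlikely to alter the comparison.

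Growth during the assay matters more for the exact percentages. Untransduced cells keep dividing, and their share of the control signal stays constant only while the controls also grow freely. In a 96-well plate, 10,000 transformed cells could reach confluence within the four days, allowing the survivors to catch up and raising both readings. Erasing the dose difference would require even the quarter-sized population to reach the plateau, which needs roughly two extra doublings after the controls stop. Some compression is more likely than complete loss of the difference, and a lower seeding density would avoid it if a growth check shows an early plateau.

Viability should therefore be lower at 10 units per cell, because fewer cells escape transduction. The rough expectation is 50% of the uninfected signal at the lower dose and 25% at the higher, with both values higher if the controls become confluent or arrested cells still reduce some MTT. The decrease reflects both cell death and lost proliferation.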